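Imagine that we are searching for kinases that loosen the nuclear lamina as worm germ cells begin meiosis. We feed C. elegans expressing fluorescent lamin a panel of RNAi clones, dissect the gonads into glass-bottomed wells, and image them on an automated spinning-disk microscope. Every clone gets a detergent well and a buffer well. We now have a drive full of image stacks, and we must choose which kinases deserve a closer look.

The usual approach is to rank clones by how much meiotic lamin survives detergent, but that can discard real contributors. RNAi often leaves some kinase activity. The remaining phosphorylation may be enough for extraction and still too little to shift lamin from the rim into the nucleus.

So we score the buffer wells in their own right. Have the software select each nucleus's equatorial slice, since a projection would put rim light into the interior. Make sure that the interior is above background. Take mean rim minus background, and divide by mean interior minus background. Now, within each gonad, divide the transition-zone average by the mitotic average. Control RNAi should give less than 1. Compare each clone with that control, using gonads as replicates.

Which clones do we keep? We keep those that push the value toward 1, even if their detergent wells look ordinary. Those that also resist extraction, as worms lacking CHK-2 activity do, are strongly impaired. The ratio's extra sensitivity rests on few mutants, so estimate your own control scatter and repeat the candidates.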